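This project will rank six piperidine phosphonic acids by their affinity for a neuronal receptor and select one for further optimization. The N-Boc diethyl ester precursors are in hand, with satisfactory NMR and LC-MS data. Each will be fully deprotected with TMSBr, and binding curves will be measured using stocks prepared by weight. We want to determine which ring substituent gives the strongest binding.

The ranking depends on excluding N-ethyl contaminants, which would lower the true stock concentrations and might bind differently. Ethyl bromide from ester cleavage can alkylate the deprotected amine at room temperature, even without added base.

Each deprotection will therefore contain both 3-mercaptopropyl silica, at three to four thiol equivalents, and three to four equivalents of triethylamine to intercept it. About eight equivalents of TMSBr will be added at 0 °C in dry acetonitrile under nitrogen. After complete cleavage at room temperature, mixtures will be filtered, evaporated and hydrolyzed in aqueous methanol for an hour. Product washed from the silica will be included before ion exchange.

Because supporting evidence is limited, conditions will first be checked on small portions. Desalted samples will be examined for species 28 mass units heavier, with methylene signals near 3.2 ppm indicating N-ethylation and near 3.9 ppm indicating monoester. One phosphorus resonance will not establish purity. Alkylated batches will be remade with more thiol and shorter reaction times before their affinities enter the ranking.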